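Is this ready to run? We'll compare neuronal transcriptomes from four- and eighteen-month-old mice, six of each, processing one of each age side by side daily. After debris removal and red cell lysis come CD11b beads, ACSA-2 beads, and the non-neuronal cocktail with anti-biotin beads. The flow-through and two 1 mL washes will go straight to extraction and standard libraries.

Confounding age with processing day would be the common objection, and your pairing prevents it. What gives me pause is that you accept every cell the magnet ignores. A sample collected by default can shift in composition whenever the starting material does. If old brains release more unlabelled vessel cells, vascular genes will seem to rise in ageing neurons.

Add a pilot at both ages. The cocktail's record is mixed: purity can reach 90% or higher, but some labs find endothelium or oligodendrocytes left over. Run RT-qPCR for Cldn5, Pecam1 and Olig2, with Map2 for comparison. Where endothelium remains, try 10 µL of CD31 MicroBeads in the anti-biotin incubation. Where oligodendrocytes remain, try anti-O4 beads before the cocktail. Don't assume that you'll have the 100 ng of RNA that standard libraries need, either, as a brain may yield only 24,000 neurons. Measure it, go low-input if necessary, and use the same final protocol for both ages.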